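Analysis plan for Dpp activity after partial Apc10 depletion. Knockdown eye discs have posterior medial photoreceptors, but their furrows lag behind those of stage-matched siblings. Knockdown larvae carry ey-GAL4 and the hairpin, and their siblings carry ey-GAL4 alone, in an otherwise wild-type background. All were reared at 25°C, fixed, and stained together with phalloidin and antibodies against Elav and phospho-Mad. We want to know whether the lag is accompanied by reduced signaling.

We will compare phospho-Mad directly between knockdown and sibling discs, using identical imaging settings and one disc per larva. With genotypes concealed, we will measure mean intensity in a fixed-width band along the furrow, subtract background, and report the difference with a confidence interval.

Extra genotypes would be needed if signaling were read from a transgene such as dpp-lacZ, which can aggravate a partial knockdown while leaving controls normal. Here the readout is an antibody applied after fixation, and the larvae carry no reporter. It cannot have altered their development, so the two groups are sufficient.

We will also report furrow frequency, eye field area and the Elav-positive proportion of the field. The posterior medial photoreceptors establish initiation, and we will classify the lag as a progression defect.

Lower phospho-Mad will be reported as reduced Dpp activity associated with the knockdown. If it is unchanged, Wingless will be the next pathway examined. An independent hairpin and a rescue transgene will test whether the phenotype is specific to Apc10.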